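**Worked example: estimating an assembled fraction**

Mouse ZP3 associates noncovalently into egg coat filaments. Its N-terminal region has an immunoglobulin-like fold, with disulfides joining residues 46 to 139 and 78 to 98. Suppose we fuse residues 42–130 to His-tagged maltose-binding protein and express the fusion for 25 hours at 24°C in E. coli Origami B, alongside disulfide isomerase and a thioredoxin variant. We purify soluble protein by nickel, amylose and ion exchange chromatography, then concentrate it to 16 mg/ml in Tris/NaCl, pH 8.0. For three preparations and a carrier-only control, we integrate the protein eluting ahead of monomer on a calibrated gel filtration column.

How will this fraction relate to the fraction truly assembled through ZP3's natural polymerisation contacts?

Let's draw the disulfides against the construct. We keep 78–98, but stopping at 130 removes Cys139 and leaves Cys46 without its partner. We also lose the end of the immunoglobulin-like fold, probably exposing hydrophobic core and unsatisfied strand edges in every molecule.

Now we follow that fragment through the procedure. Origami B and the thioredoxin variant favour oxidation, so Cys46 can join another molecule or scramble the remaining pair. Isomerase and cool expression help folding, but cannot supply missing sequence. Maltose-binding protein keeps misfolded passengers soluble, and both affinity columns select for tags regardless of ZP3 folding. Ion exchange need not remove such species either. Leached nickel could bridge tags or promote oxidation, but little should survive two further columns. Tris and NaCl are fairly innocent, although air at pH 8 encourages further disulfide formation. Finally, 16 mg/ml, roughly 0.3 mM, favours association of sticky surfaces.

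Gel filtration then counts disulfide-linked dimers, misfolded aggregates and any real polymers together. Our carrier control lacks both the orphan cysteine and the damaged fold, so it will look reassuringly monomeric.

We should therefore expect the early fraction to overestimate native assembly, probably severely, and the true fraction could be near zero. We should extend the construct to about residue 143, confirm both disulfides, and examine the early peak by electron microscopy and reducing versus non-reducing SDS-PAGE after blocking free thiols. Natural polymers should yield monomers without reductant, although noncovalent aggregates will too, so subtracting the covalent species would not rescue the present estimate.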